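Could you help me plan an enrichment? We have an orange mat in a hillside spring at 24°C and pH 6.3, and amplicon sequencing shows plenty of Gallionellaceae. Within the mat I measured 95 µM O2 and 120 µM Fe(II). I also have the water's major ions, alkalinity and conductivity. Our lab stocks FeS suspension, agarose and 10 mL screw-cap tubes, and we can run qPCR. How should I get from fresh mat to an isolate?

Most people would start with semisolid mineral medium over FeS. Its growth band holds far less oxygen and iron than your mat, and the agarose may feed heterotrophs. Switching to liquid over a flat plug creates another problem, because cells sink with their oxides onto the FeS, where oxygen is nearly zero. Give them an FeS-free shelf to land on.

1. Reproduce your spring's Na, K, Mg and Ca, and confirm the conductivity. Include about 0.2 mM ammonium, 0.3 mM phosphate, vitamins and trace metals. After autoclaving, match pH and alkalinity with bicarbonate and CO2.
2. Pour 1–2 mL of sterile medium with 0.5% agarose into each tube, and allow 30 minutes for setting.
3. Combine FeS suspension 1:1 with medium, add 1.3% agarose and autoclave. Hold the tube at about 45° and let 0.5–0.8 mL set against one side. Keep part of the base bare, since this shelf matters most.
4. Add 4 mL of agarose-free medium and leave air above it. Oxygen declines with depth, so a headspace lowered to field levels would probably starve the shelf.
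5. Follow uninoculated tubes for two weeks, measuring shelf O2 by microelectrode and shelf Fe(II) colorimetrically. Expect roughly 70–80 µM and 40–150 µM, respectively. Try changing liquid depth or plug size to approach your 95 and 120 µM.
6. Inoculate with 100 µL of mat diluted 10^-4 to 10^-6, and keep the tubes dark at 24°C for 14 days.
7. Collect the shelf precipitates and rank tubes by the qPCR ratio of Gallionellaceae to total bacterial 16S copies, which is not a cell fraction. The most dilute inoculum may do best.
8. Pass the best culture through three or four dilution series to 10^-7, then check purity.

Experience with this design comes mainly from one spring, and it can miss the dominant lineage, so compare your isolates with your amplicons.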